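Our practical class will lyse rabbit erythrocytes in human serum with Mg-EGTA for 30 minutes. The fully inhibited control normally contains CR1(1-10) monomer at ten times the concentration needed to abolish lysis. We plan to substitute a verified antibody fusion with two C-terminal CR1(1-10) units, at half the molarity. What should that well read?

Best answer. You might fear that the antibody will trigger the classical pathway, but EGTA removes the calcium which that route requires.

You are swapping free units for coupled ones by counting them, and that can mislead when targets sit close enough for one bound unit to help its neighbour attach. This is probably why such fusions, acting on clustered C3b, are about 6 to 12 times as potent per mole as monomer in the alternative pathway, although only about twice as potent in the classical. Anyone predicting an IC50 needs a different expectation for each.

Your well, however, contains a large excess of inhibitor. Half the molarity supplies the same number of CR1 units, already ten times what stops lysis. Extra potency may well be present, but lysis cannot fall below none. Make the substitution as planned, with your usual incubation and blanks, and expect an intact cell pellet and an absorbance at background, just as with the monomer.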